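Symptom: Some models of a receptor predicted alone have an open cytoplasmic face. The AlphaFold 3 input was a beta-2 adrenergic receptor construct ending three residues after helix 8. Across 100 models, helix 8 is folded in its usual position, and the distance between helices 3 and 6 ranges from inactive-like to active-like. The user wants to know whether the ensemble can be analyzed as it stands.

Proceed with the usual analysis. Opening is suspect when the input includes a disordered C-terminal tail, which AlphaFold 3 can insert into the effector cavity as a substitute partner. That situation calls for predicting again without the tail. This construct already stops just after helix 8, so there is no tail to remove.

Plot the distances against experimental active and inactive structures and report the spread. Describe the open models as candidate conformations, since they may reflect training bias and their frequency is not an equilibrium population.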